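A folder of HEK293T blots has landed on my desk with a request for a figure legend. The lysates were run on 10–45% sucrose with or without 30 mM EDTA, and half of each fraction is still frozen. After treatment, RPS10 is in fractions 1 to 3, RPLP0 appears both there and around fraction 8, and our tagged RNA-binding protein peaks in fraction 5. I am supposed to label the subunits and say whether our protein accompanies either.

A quick legend would call fractions 1 to 3 the small subunit and declare that our protein accompanies neither particle. Both statements could be wrong. Treatment with 30 mM EDTA appears to take essentially the whole RPS10 population off the subunit, so those top lanes probably contain released protein. RPLP0 is only partly shed, which would account for its two locations. The small subunit might be sitting in fraction 5, invisible to both antibodies.

I need to thaw the saved halves, isolate RNA and draw the subunit labels over the 18S and 28S peaks. Each gradient gets its own labels, since EDTA makes the particles less compact and slows them. I will also check the absorbance traces for loss of polysomes and monosomes, and make sure that the rRNA is undegraded and the top bands are full length.

RPS10 loss has not been widely characterized, so I will describe it as released only once I see it separated from our 18S. Then I can judge whether the tagged protein follows either RNA.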